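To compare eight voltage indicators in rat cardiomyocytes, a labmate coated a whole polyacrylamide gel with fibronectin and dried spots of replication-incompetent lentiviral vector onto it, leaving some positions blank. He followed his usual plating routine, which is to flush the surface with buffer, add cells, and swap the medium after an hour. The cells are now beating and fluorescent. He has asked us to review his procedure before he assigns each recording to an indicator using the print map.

The flush and the early medium swap are the steps to question. Dried vector seems to stay mostly where it was printed and to transduce cells that settle there. Washing at seeding can spread it, possibly by carrying off vector or loosely attached cells, so a recording might blend two indicators.

For the existing dish, he should divide fluorescent cells by total cells at the blank positions. An appreciable fraction would mean that the map alone cannot identify his recordings.

Next time, he should add cells gently to an unrinsed array on the day of printing and leave it still at room temperature. Cardiomyocytes need an hour, rather than the 30 minutes used for HEK293 cells. He should then top up the medium without removing any, move the dish smoothly to the incubator, and first exchange the medium at 48 hours. His uniform coating is fine, because these cells barely migrate.

The warning about rinsing comes from one group's qualitative experience with HEK293 cells on islands. He should therefore treat it as a default and compare blank positions in rinsed and unrinsed dishes from one printing.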